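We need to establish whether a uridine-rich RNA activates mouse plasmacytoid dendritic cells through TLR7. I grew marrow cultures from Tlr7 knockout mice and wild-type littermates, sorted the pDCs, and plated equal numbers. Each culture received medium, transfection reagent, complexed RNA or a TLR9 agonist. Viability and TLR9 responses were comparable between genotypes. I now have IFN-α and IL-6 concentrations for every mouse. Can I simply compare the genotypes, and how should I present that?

Yes, the direct comparison is appropriate. The reference becomes a concern when TLR7 is blocked with a phosphorothioate antagonist such as IRS661 and the result is judged against a control oligo. The conventional 15-mer may stimulate mouse pDCs itself, so those experiments need an equimolar scramble validated on each cytokine, with and without agonist. You removed the receptor genetically. Your reference cells received no control oligo, so that source of bias is absent and the littermates are the right reference.

1. Confirm that the readings lie within the standard curves. Rerun samples above the range at a greater dilution, and flag those below the quantification limit.

2. Average replicate wells to obtain one value per mouse, condition and cytokine. The mouse is your experimental unit.

3. Subtract each mouse's reagent-only value from its complexed RNA value. This gives the response attributable to adding RNA.

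4. Plot those responses by genotype, with separate panels for IFN-α and IL-6 and a point for every animal.

5. Estimate the genotype difference and its confidence interval. Welch's t-test suits a single batch with reasonably symmetric data. If you ran the cultures on several days, include day as a blocking factor in a linear model.

6. Express the fraction lost as 1 − (mean knockout response / mean wild-type response). Where knockout readings fall below the quantification limit, report a minimum loss.

7. Show the viability and TLR9 results beside the main figure. They demonstrate that the knockout cells were alive and able to make these cytokines.

A response that falls to the reagent baseline in knockouts supports a requirement for TLR7 under your conditions. A reproducible remainder suggests that another sensor contributes. You can proceed with the measurements already in hand.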